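Seeing few dopamine neurons emerge from reprogrammed human glial progenitors, you might decide that glia are poor starting material. Yet the standard medium, also used for skin fibroblasts, holds them back. They do much better in another base without the chemical cocktail, possibly because they are already closer to neurons.

A drug embedded in an acid-resistant polymer can mislead you the other way. It releases well in standard simulated intestinal fluid, but poorly at the lower pH reported in fed monkeys, probably because it crystallizes while trapped. In both cases, a verdict on the candidate is partly a verdict on the test conditions.

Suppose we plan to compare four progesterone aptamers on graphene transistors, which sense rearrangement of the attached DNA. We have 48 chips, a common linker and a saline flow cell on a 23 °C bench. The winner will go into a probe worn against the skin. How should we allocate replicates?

Twelve chips each sounds sensible, but every replicate would share one condition that differs from the condition of use. Candidates have their own working ranges, and repetition cannot remove the handicap of being tested outside them. Our aptamers correspond to the cell types, and the bench to the simulated fluid. We could discard the best probe for warm skin with impressively small error bars.

On gel-based organic transistors, a cortisol aptamer's signal can disappear or change sign with temperature while binding continues, apparently because it refolds differently. You couldn't deduce that reversal from our analogies, and on graphene it is only a suspicion. So give each aptamer six chips, each tested at 21, 25 and 35 °C and the expected skin temperature, adding chips with nonspecific DNA as controls. Subtract a stable blank at each temperature and keep the sign. Then spend further replicates on candidates that respond strongly, in one direction, throughout the range the wearer will impose.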